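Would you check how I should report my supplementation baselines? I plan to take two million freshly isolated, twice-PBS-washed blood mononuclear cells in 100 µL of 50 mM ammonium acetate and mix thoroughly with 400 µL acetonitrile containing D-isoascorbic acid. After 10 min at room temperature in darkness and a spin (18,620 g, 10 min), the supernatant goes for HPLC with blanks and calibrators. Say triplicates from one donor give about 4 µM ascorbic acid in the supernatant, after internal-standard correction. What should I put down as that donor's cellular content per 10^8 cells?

I'll start with the amount in the tube. The extract is nominally 500 µL, so 4 µM corresponds to 2 nmol from two million cells, or 1 fmol per cell. Since 4 µM is the concentration in the supernatant itself, I don't need a further fivefold dilution factor.

Could some ascorbate remain in intact cells and leave with the pellet? The internal standard wouldn't reveal that, because it is added outside the cells. But to lower the result by a fifth, about a fifth of the cells would have to remain sealed through thorough mixing and ten minutes in 80% acetonitrile. I find that implausible for a small suspension of cells without walls. The solvent rapidly disrupts their membranes, and ascorbate is a small, freely dissolved molecule at a concentration far below its solubility limit.

I also consider oxidation during extraction. The treatment is brief and dark, proteins are precipitated, and isoascorbate should track most of any loss, so I'd expect little remaining bias. As a check on scale, 1 fmol in a cell of roughly 0.2–0.3 pL is about 3–5 mM, which is reasonable for mononuclear cells.

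Multiplying 2 nmol by 50, I'd record this donor's baseline as about 100 nmol ascorbic acid per 10^8 mononuclear cells, equivalent to about 18 µg per 10^8 cells. I'd label it as reduced ascorbic acid, since the method has no reduction step to include dehydroascorbic acid.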